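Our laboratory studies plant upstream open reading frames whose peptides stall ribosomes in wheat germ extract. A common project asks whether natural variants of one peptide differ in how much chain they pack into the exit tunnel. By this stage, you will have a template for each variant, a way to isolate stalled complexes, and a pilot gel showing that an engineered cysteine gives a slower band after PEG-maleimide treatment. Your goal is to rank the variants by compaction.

Rank variants by the position at which labelling falls away from their own maximum. Raw band shifts can invert the ranking, because exposed cysteines in an extended chain may label only about half as well as those in a compact chain.

1. Build a series for every variant, with single cysteines about 20, 25, 30, 35, 40 and 45 residues from the P-site residue. Add positions until you see both a low floor and a flat outer plateau, since you need both to locate the transition.

2. Treat isolated complexes with 1 mM of 5 kDa PEG-maleimide for two hours on ice. Keep conditions identical so that handling does not create differences.

3. Quench, precipitate peptidyl-tRNA and run the gel. Subtract background and compute f = shifted/(shifted + unshifted), which allows for unequal loading.

4. Divide each series by its own plateau and record which two positions bracket one half. This step matters most, because it removes the variant's particular ceiling. Never borrow another variant's plateau.

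5. Order the variants by these intervals. The more residues are protected, the more compact the chain.

6. Include compact and extended standards, because experience with one bacterial peptide may not transfer to plant ribosomes. For an extended standard, introduce a proline that blocks compaction, or truncate just before the motif is complete on mRNA without a stop codon. Verify that the whole motif keeps its boundary on such mRNA. Geometry offers only a loose check: at 3.5 Å per extended residue and 1.5 Å per helical residue, 100 Å holds about 28 residues, or 34 if ten are helical.

7. Release the chains with RNase and label them to show that protected cysteines can react. Expect a rise, though perhaps to less than half.

8. Measure stalling independently, since it need not follow compaction. Avoid claiming a helix, because diffuse compaction can give the same boundary.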